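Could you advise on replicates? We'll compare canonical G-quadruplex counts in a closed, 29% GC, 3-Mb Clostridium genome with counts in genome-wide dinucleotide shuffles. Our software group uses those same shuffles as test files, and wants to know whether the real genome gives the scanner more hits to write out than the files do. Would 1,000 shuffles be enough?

You're comparing a possibly patchy sequence with evenly mixed copies, which would often worry me, because a score can be raised by something other than the property claimed. A bacterial colony's surfactant halo, for example, reflects how far the molecules travel as well as their activity. In low-GC genomes, kilobase-scale G-rich patches generate chance motifs, so a claim of enrichment beyond composition needs shuffling within 1-kb windows.

That error, though, requires you to attribute the excess to something. Your colleagues ask only whether these particular files yield fewer hits than the genome. Patches may well produce a gap, but a hit from a patch still has to be written out.

Go ahead with 1,000 genome-wide shuffles. Scan both strands identically throughout, and send the group the real count alongside the mean and range of the shuffled counts.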